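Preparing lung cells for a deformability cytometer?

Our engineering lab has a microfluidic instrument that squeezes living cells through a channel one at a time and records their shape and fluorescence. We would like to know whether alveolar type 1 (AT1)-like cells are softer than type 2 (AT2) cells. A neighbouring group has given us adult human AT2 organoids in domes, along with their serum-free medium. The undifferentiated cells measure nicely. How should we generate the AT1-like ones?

**Accepted answer**

Your channel needs undamaged single cells just as a sorter does. Most recipes take away Wnt activators and growth factors when adding a LATS inhibitor. In adult organoids, that can create unhealthy, stubborn aggregates, so you could end up measuring the mechanics of injured cells.

Use your neighbours' medium with every ingredient retained, and just add the inhibitor, which suffices to induce AGER. After ten days or so of growth, try 10 µM TRULI for another seven, refeeding every two to three days.

Dissociation can still be slow. Incubate in TrypLE at 37°C for as long as thirty minutes, pipetting and viewing every four until most cells are separate. Quench cold, centrifuge at 400 × g for five minutes and wash out residual matrix.

You'll get AT2 cells mixed with mostly transitional AT1-like cells, so label AGER and verify against stained intact organoids. There's no firm viability figure, so optimise dose and timing for live AGER-positive singlets per dome, particularly if the medium contains EGF instead of heregulin-1.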